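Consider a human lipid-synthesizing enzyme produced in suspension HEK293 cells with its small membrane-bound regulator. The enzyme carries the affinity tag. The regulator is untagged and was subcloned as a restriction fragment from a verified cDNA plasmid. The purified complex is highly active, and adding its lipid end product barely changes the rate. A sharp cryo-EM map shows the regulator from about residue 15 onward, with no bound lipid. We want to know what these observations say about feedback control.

Such data arise through translation, purification and averaging. Ribosomes scan the transcript, including any bases inherited during cloning, and those bases may divert initiation to an internal methionine. Purification through the partner then retains every version that assembles. Finally, averaging erases mobile residues, making them indistinguishable from absent ones. A mostly truncated regulator can therefore give an excellent map and no feedback.

Each stage implies a step. Because upstream bases are suspect, remove them by default, keeping a Kozak element, the native second residue and an untagged terminus. Because purification cannot distinguish the products, build a reference starting at the early methionine, and sequence both constructs from promoter through downstream junction.

A start at residue 12 removes 11 × 0.11, or about 1.2 kDa, so use adjacent lanes on a gel resolving that difference. Require one band above the reference, and resolve ambiguity by N-terminal sequencing. Then compare specific activity and lipid dose response for enzyme alone, intact complex and truncated complex. If they match, investigate the construct before interpreting the map.

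The initiation step is plausible but unproven, which makes checking the protein itself essential.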